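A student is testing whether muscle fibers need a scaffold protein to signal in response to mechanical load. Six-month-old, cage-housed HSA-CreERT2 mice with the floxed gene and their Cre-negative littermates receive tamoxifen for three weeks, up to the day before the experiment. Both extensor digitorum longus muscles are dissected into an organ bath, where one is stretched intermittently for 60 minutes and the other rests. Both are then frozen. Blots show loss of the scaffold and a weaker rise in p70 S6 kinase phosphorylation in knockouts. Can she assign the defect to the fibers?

Start from what deletion requires: a cell must express CreERT2 while tamoxifen is present. In resting adult muscle, the HSA promoter limits that overlap to fibers. During days of overload in a living mouse, differentiating satellite cell progeny also turn it on, so continued dosing may delete the gene in them. Such experiments call for ending tamoxifen about two weeks before loading and measuring the expression that fusion restores.

Here, loading begins after dissection and lasts an hour. Satellite cells were essentially quiescent throughout dosing, and differentiation and fusion take days.

The nuclear count follows from this. If a fraction e of N0 original nuclei recombines, and a fiber ends with N1 nuclei, its intact fraction is 1 − e × N0/N1. In the bath, N1 equals N0, leaving simply 1 − e.

She can therefore proceed normally. She should calculate each mouse's stretched-to-rested ratio of phosphorylated over total kinase, compare genotypes, and attribute the difference to deletion in fibers. No washout is needed. Reports of this driver's specificity vary, and routine recombination PCR on sorted myogenic cells can confirm it in her colony.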